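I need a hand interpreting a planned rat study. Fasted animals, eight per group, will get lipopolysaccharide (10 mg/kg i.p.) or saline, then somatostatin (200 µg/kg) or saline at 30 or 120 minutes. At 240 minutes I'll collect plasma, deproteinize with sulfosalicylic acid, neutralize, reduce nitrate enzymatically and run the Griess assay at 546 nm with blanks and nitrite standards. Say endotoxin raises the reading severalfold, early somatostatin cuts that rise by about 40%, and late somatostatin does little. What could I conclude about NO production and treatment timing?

Let's compare the pools first. Plasma nitrate plus nitrite is roughly 20–40 µM at baseline and perhaps 100–300 µM four hours after endotoxin. Nitrosothiols could escape the assay, but they amount to a few micromolar at most, while your 40% reduction represents tens of micromolar or more. They are too small to explain it.

Could nitrate reduction run short? That would compress the high readings and tend to understate suppression, and a nitrate spike in processed plasma checks it easily. Nitrate also clears through the kidneys over hours, so better renal function could contribute to a lower reading. Creatinine would show that, but induced synthesis is the likelier driver of a severalfold change.

Now we line up the clocks. Somatostatin lasts minutes, TNF peaks at around 60–90 minutes, and inducible NO synthase output builds mainly after two hours. Most of the nitrate is therefore still to be made when we give the late dose, so its failure is informative.

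We can reasonably conclude that endotoxin increases systemic NO production and that somatostatin at 30 minutes blunts the rise, as indexed by plasma metabolites, while the same bolus at 120 minutes does little by four hours. That fits interference with early induction, although it doesn't prove that mechanism or exclude an effect of late infusion.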